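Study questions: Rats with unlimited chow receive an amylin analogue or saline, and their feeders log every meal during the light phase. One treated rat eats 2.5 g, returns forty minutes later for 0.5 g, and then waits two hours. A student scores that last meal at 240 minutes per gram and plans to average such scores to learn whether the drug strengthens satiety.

The small meal arrived before the large one could have cleared.

**1. Why does the score mislead?** It credits 0.5 g with delay due to leftover food and baseline waiting.

**2. What should replace meal size?** Use fullness, updated meal by meal as max(0, √(previous fullness) − k × gap/2)² + grams eaten. Start from empty after a long pause, and choose one emptying constant k that best predicts held-out saline intervals.

**3. How is satiety compared?** Regress each interval on its starting fullness, with random rat intercepts. Compare the groups' slopes, which estimate delay per gram, and their waits at equal fullness.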